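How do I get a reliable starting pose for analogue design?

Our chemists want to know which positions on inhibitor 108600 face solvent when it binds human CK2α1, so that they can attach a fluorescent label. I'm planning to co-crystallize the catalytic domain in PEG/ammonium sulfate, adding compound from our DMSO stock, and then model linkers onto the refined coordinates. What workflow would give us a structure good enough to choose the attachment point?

Change the inhibitor stock before you do anything else. Your linker modelling depends on having a co-crystal, and 108600 added from DMSO to CK2α1 in those drops gives heavy precipitate without crystals. The compound does dissolve in DMSO, so the tube gives you no warning. Added from the mixture below, it gives thin plates that diffract to high resolution, with the ATP site occupied.

1. Ask your chemists for dry compound.
2. Prepare a solvent containing 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, and dissolve the compound in it to 10 mM. Why this works remains an open question, so don't simplify it.
3. Use 21% PEG 5000, 200 mM ammonium sulfate and 100 mM Tris-HCl pH 7.5 as the reservoir.
4. Pipette 1 µl of CK2α1 at 10 mg/ml and 1 µl of reservoir onto a cover slide. Follow with 0.2 µl of the new stock, for roughly 0.9 mM inhibitor.
5. Let the sealed drops equilibrate by vapor diffusion at 20 °C, then harvest the plates and collect data.
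6. Solve the structure and calculate an omit map with the ligand left out. Make sure the density fixes its orientation as well as its presence, because a flipped pose could send your chemists to the wrong end of the molecule.
7. Look for well-defined ligand atoms that point out of the pocket and make no important protein contacts. Display the symmetry mates too, in case crystal packing influences that region.

The recipe is established for 108600 itself, so a labelled analogue would need its own crystallization check later. For now, grow the parent complex from the Cremophor mixture and choose the attachment point from that map.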